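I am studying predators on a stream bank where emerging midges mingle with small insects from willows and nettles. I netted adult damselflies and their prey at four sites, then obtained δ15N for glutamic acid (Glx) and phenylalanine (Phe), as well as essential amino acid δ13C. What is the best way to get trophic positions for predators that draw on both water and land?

Most people would start with the standard equation and a mixed baseline, and that is the right choice here:

TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64

Bankside predators need different handling when they are spiders. Those appear to enlarge the Glx−Phe difference by only about 1.9‰, leaving trophic position (TP) roughly 0.75 too low unless their step is entered separately. You collected damselflies, so the spider constant does not apply. Use the equation above for predators and prey alike.

Spend your effort on the baseline. From the carbon data, work out f, the fraction of each individual's protein that began in algae, and calculate β = 3.4f − 8.4(1 − f). Misjudging f by 0.1 changes TP by around 0.15. Check whether the midges really rely on algae, and assign any leaf litter share to the terrestrial side.

Let prey positions come from their measurements, since omnivory and microbial steps can raise them above 2. Finally, carry through the uncertainty in f, the measurements and the constants, and expect the damselflies to be about one level above their overall diet.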